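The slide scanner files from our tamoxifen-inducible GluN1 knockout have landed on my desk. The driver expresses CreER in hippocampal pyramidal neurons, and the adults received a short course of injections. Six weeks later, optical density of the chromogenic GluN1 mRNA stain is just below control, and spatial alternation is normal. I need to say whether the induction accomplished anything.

It may have accomplished plenty. Scanning cannot make a nonlinear stain count cells, and unrecombined neurons may sustain both color and behavior. Perhaps half could lack NMDA currents, though that figure is weakly supported and I need our own.

I'll patch neurons from several induced mice and floxed controls near −77 mV, in magnesium-free solution with glycine and GABA blockers. Slow events that survive 20 µM NBQX and vanish in 50 µM D-AP5 mark a positive cell. Having only fast, NBQX-sensitive events marks a negative one. I'll judge induction by the negative fraction.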